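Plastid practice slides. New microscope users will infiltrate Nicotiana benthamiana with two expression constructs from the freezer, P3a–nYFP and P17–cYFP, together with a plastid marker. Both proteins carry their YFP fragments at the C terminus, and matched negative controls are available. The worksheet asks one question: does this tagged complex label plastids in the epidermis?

1. Check the scope of the question. Reciprocal pairings and tags at both ends matter when mapping a tiny membrane protein's complex or ruling out an organelle. This pairing, for example, misses mitochondria that appear when P3a carries cYFP. Both C-terminal pairings label plastids, however, so swapping would not change the worksheet's answer.

2. Mix the strains equally, to a total OD600 of no more than 0.3. This is a workable dose for the pair. Infiltrate the controls at the same density so that their background is comparable.

3. Image live epidermis after three days, which allows time for expression and fluorophore assembly. Keep the settings the same for test and control patches.

4. Choose cells before viewing the merged channels, because picking attractive overlaps biases the score.

5. Compare YFP with the plastid marker. If the signal exceeds the controls and coincides with marked plastids, answer yes. Use the two freezer constructs as they are.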